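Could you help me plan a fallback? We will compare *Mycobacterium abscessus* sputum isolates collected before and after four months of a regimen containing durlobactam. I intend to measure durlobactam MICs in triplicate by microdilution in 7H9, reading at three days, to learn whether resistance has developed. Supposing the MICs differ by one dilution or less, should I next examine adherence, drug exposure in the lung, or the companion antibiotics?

Before pursuing any of those, notice that each assumes you have excluded resistance, although you will have watched the bacteria grow in only one setting. An MIC describes an organism under the conditions of the test. Two strains can respond alike in one setting and very differently in another, so a tie may say little about whether they have changed.

Your single setting is liquid culture, and for this species and drug it is known to understate acquired resistance, for reasons nobody has established. You could spend months on drug exposure while the later isolate is in fact resistant. In laboratory strains, losing the penicillin-binding protein PonA1 raises the agar MIC more than sixteenfold, yet moves the broth MIC twofold at most.

So try agar dilution next. Prepare 7H10 agar in 48-well plates, with twofold durlobactam steps from 1 to at least 128 mg/L and drug-free wells. Spot 15 µL of each isolate at an OD600 of 0.05, alongside the type strain, which should give about 8 mg/L. Read after five days at 37 °C. Treat a rise of fourfold or more, repeated independently, as reduced susceptibility, and sequence such a pair to confirm relatedness and inspect *ponA1*. Until then, report that broth testing cannot exclude resistance.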